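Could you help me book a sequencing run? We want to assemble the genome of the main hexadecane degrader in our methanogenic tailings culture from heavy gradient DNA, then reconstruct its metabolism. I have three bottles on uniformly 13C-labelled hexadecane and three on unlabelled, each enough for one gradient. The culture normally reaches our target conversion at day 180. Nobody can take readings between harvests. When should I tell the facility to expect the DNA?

Book it for after day 306. Fully labelled hexadecane can delay these cultures by a month or two, far beyond what ordinary isotope effects suggest, so day 180 might give too little heavy DNA for assembly. Harvest one labelled bottle on each of days 189, 252 and 306, and the controls on days 162, 180 and 207. Measure leftover hexadecane before extracting, then sequence the labelled and unlabelled pair best matched in conversion near your target. The dates are my judgement from limited evidence, and those measurements will show whether your culture lagged.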